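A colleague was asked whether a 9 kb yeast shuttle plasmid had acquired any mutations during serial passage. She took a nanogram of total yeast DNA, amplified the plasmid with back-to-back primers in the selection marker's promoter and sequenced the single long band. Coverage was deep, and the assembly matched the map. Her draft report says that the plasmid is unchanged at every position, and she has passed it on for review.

Back-to-back primers are the usual choice, but they substitute their own sequence for about 50 template bases. That stretch of promoter would match the map even if it had mutated, however deep the coverage.

She should repeat the PCR with primers facing inward in plasmid-specific, unique sequence, their 5′ ends about 130 bp apart. This looks like a recipe for a short fragment alone, yet PrimeSTAR GXL also produces the whole plasmid plus that span, with little loss of efficiency. Both binding sites then have internal copies.

Each 10 µL needs GXL buffer, 0.25 U polymerase, 200 µM dNTPs, 0.25 µM per primer and her nanogram of template. The program is 98°C for 30 seconds, followed by 30 rounds of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

She should sequence the gel-purified upper band, remove terminal primer sequence and merge the assembly's duplicated ends. Only reads crossing beyond a primer's 5′ end should determine its site. Variant recovery there has not been demonstrated directly, so mixed calls need a separate amplicon.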